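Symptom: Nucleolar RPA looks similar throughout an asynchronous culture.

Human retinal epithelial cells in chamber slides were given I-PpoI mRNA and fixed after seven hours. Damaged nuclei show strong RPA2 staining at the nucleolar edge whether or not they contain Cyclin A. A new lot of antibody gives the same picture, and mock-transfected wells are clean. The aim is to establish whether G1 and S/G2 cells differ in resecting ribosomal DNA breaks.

Likely cause: This pattern develops when two populations become positive at different times and are examined after both have done so. S/G2 cells load nucleolar RPA during the first two hours of I-PpoI expression. G1 cells generally begin near the fourth hour. The nuclease may keep cleaving repaired sites throughout the incubation, producing persistent breaks that are eventually resected even in G1.

Remedy: Moving the fixation earlier is the essential change. Further seven-hour repeats will carry the same bias.

1. Prepare separate slides for 0, 1, 2, 4 and 6 hours after mRNA addition. If material allows only one, use 2 hours, by which point most nucleoli have caps.
2. Compare early γH2AX between the Cyclin A classes, and stain for the nuclease if you can. Unequal cutting can imitate unequal resection.
3. Record RPA foci in the nucleolar interior as well as at the edge. Do not accept caps by themselves as resection.
4. Derive the cutoff for a positive cell from wells given catalytically inactive I-PpoI.
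5. Calculate percent positive as 100 × RPA-positive damaged cells ÷ all damaged cells, and plot it over time for each class.
6. Base the main comparison on the first sample with clear damage in both classes and above-background RPA in S/G2.
7. Validate with CtIP depletion or an MRE11 inhibitor, which should weaken the signal, and look for accompanying RPA2 Ser4/Ser8 phosphorylation.

Reporting: Early separation followed by convergence supports cell cycle control of prompt resection, with a G1 response after prolonged nuclease exposure. Until early samples exist, state only that both classes can accumulate RPA by seven hours.

Cautions: The timing evidence is narrow, and late G1 signal may be more prominent in untransformed cells than in cancer lines. Rely on your own curves, especially for other loci or delivery methods. Break persistence remains a hypothesis, which this procedure cannot separate from intrinsically slow G1 resection.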